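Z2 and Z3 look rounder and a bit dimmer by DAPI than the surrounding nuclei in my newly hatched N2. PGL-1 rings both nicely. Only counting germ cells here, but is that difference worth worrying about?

No, that's how Z2 and Z3 normally look. Their nuclei are larger and rounder than most somatic neighbors, so the DNA is more spread out and can look dimmer. Two PGL-1-ringed nuclei are just what you expect in newly hatched N2, so carry on counting.

- Count by PGL-1 and use DAPI to confirm one nucleus per ring, since a DAPI threshold could miss them.
- Focus through the whole primordium, or take z-steps of about 0.5 µm, because one cell can hide the other.
- Leave out the smaller, PGL-1-negative nuclei at either end, which are the somatic gonad precursors Z1 and Z4.
- Hatch larvae without food or fix them promptly, since the germ cells start dividing several hours after feeding begins.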